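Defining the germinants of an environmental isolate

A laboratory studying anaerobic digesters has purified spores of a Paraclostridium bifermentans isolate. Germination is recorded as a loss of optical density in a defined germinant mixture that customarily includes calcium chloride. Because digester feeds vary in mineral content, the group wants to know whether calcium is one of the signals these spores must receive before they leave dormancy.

A quick comparison of calcium-rich and chelated buffer could identify an essential signal where none exists. In Clostridioides difficile, calcium serves as the sole co-germinant at millimolar levels, but low-micromolar amounts also appear necessary for germination to proceed, probably as a cofactor. Chelation removes both functions. Whether this isolate behaves similarly must be tested, as follows.

1. Use spores lacking calcium dipicolinate if available. Wild-type spores release calcium to their neighbors, so with them you can establish only whether a supplement is needed.
2. Prepare the germinants in ordinary buffer, omitting CaCl2, and call this "no added calcium." This is the decisive step. Use no chelator, and avoid Chelex, which might also remove the necessary trace. Give comparison wells millimolar CaCl2.
3. In other wells, titrate EGTA from 0 to 50 µM, with close spacing from 2 to 10 µM. Find the lowest dose that largely prevents germination. This range comes from one C. difficile background and may need adjusting.
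4. At that dose, run four conditions: no addition, EGTA, equimolar CaCl2, and the two combined.
5. Include a strong germinant mixture to show a full response and a nongerminating control to measure settling. Dipicolinate-free spores can give smaller OD losses and need more germinant, so examine doubtful wells by time-lapse phase-contrast microscopy.

If dipicolinate-free spores germinate with no added calcium, the calcium signal is dispensable. Inhibition by EGTA with at least partial rescue supports a separate trace requirement, as long as the matched calcium does not stimulate by itself. If it does, that dose cannot distinguish the roles.

Do not describe the outcome as calcium-independent germination. The cofactor interpretation also remains an inference, since no target has been identified and EGTA binds other metals.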